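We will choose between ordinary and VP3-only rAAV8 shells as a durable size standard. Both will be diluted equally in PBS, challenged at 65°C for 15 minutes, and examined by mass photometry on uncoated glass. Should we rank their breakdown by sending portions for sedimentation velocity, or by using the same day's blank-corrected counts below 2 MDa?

The quicker option compares materials through their encounters with a surface. If those encounters generate background, unequal adhesion can masquerade as unequal quality, and particle-free blanks reveal nothing about it.

Here, broad low-mass counts accompany capsids binding and unbinding, probably as a product of brief contacts. Heat makes shells containing VP1/VP2 stick, suppressing the counts, whereas VP3-only shells continue to detach. You could reject VP3-only shells as fragmented when they are intact. Both types melt near 74°C.

Choose sedimentation, and proceed as follows.

1. Run heated and untreated portions of both types at 230 and 260 nm, and compare the material slower than capsids.
2. Keep negative masses in every photometry histogram, and calculate unbinding/(binding + unbinding) from mirrored capsid windows.
3. Check whether counts within 2 MDa on either side of zero follow that ratio.
4. Exclude the broad counts from the ranking unless sedimentation confirms smaller species.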